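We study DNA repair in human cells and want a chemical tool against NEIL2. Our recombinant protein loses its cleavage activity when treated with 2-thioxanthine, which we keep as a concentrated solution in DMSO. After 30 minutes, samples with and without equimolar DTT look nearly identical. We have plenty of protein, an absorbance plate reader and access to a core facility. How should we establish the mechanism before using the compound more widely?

Inhibition by a 2-thioxanthine stock can come from a disulfide formed in DMSO, which oxidises zinc-bound cysteines. NEIL2 has a zinc finger, and equimolar DTT may only halve the rate of damage, a difference that a late endpoint hides. The evidence covers few enzymes, so test yours directly.

1. Most importantly, examine the stock by LC-MS for disulfide. Carry fresh, DMSO-free reduced compound through the assays too, expecting little inhibition from it.
2. Set up 200 µl wells with 5 µM enzyme and 100 µM 4-(2-pyridylazo)resorcinol (PAR) in 25 mM HEPES/KOH pH 7.5, 70 mM KCl, 5% glycerol and 8% final DMSO. Leave out EDTA.
3. Add compound from its inhibitory range up to 10 mM, if soluble. Include solvent alone, compound without protein, the oxygen analogue xanthine, and a known zinc ejector.
4. Read at 500 nm for an hour at room temperature. Calibrate with zinc sulfate, with and without compound.
5. Fit zinc per enzyme to A(1 − exp(−kt)). One finger should give A near one.
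6. Compare k with no reductant, equimolar DTT and a fivefold excess of TCEP over compound. Measure activity under matched conditions, since release at millimolar doses need not explain inhibition at lower ones.
7. Repeat after 20 minutes of preincubation with 7.5 µM duplex carrying an uncleavable abasic analogue. DNA need not protect and may speed release.
8. Obtain non-reducing protein mass spectra. A mixed disulfide adds the thione's mass minus 2 Da, and an internal disulfide subtracts 2 Da.

Progressive release with flat negative controls supports oxidation, although binding may come first. You need the spectra because chelation and unfolding also free zinc, and TCEP protection alone is not proof. If inhibitory doses release nothing while the ejector works, finger oxidation is unlikely. Even then, PAR misses other cysteines, so claim non-covalent binding only if dilution restores activity and the mass is unchanged.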